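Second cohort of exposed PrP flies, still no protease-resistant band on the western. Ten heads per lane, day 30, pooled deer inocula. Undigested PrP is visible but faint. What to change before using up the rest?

Change the readout before spending more heads on westerns. If undigested PrP is already faint, the small fraction that resists protease will probably be below detection, even in infected flies. Run RT-QuIC or PMCA on one pool of five to ten heads at several tenfold dilutions, alongside age-matched mock-exposed heads. Include exposed flies without PrP, if available, to control for residual inoculum.

Day 30 may also be early, so keep any live flies to days 40 to 50, freezing a few along the way and collecting any that become moribund. Test the deer pool itself in the same run, since pooling can dilute a good donor. If it seeds poorly, restart with one confirmed, strongly positive brain. If it seeds well but older heads don't, check PrP expression and try a second passage. If your pool is blood rather than brain, score climbing and survival against flies fed uninfected blood and exposed flies without PrP, because blood can sicken PrP flies while their heads stay RT-QuIC negative, even after passage.

If you need a band, optimise on spare flies first. Get a strong undigested signal, confirm that your antibody binds the protease-resistant core, and titrate proteinase K from about 1 to 20 µg/ml for 30 minutes at 37°C, choosing the lowest dose that clears mock heads. Then concentrate 50 or more heads by phosphotungstate precipitation, with CWD brain spiked into mock homogenate as a recovery control. Blotting PMCA products uses far fewer heads, although it demonstrates seeds rather than resistant PrP in the original tissue.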